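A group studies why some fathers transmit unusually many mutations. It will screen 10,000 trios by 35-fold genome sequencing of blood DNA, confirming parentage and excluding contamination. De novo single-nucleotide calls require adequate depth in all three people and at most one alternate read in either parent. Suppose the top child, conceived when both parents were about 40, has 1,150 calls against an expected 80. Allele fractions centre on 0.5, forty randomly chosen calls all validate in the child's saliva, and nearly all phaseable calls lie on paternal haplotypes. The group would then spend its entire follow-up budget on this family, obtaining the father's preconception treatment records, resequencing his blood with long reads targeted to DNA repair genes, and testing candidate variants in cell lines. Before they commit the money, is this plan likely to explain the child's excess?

The child almost certainly carries these variants. Forty successful validations exclude sequencing error as the main source, and allele fractions near 0.5 with confirmation in saliva argue against mutations acquired in a blood clone. Parentage and contamination have been checked, and parental age is already reflected in the expected 80. Paternal phasing then places the variants on chromosomes received from the father.

The evidence that they are new, however, is their absence from his blood, and the child was conceived from his sperm. If a blood clone lost one copy of a chromosome segment and came to dominate the sample, variants he had carried since birth would disappear from his reads while remaining in his germline. Copy-neutral loss of heterozygosity would preserve normal depth, and a regional event would leave parentage testing intact. A child inheriting the lost haplotype would show apparent mutations that were heterozygous, present in saliva and paternal, exactly as observed.

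Could this supply about 1,070 extra calls? Ordinary inherited variants are dense enough that several megabases to a few tens of megabases could do so. The clone would have to be large to leave at most one alternate read, which is uncommon in a man of about 40. Yet choosing the most extreme of 10,000 trios selects for rare artefacts just as it selects for rare biology. In that event, treatment records and repair gene experiments would consume the budget in pursuit of mutations that never occurred.

True paternal hypermutation remains quite plausible, and the reported facts do not distinguish the two explanations. Existing data can. Inherited variants exposed by such a loss would cluster where the father's blood lacks heterozygosity and would mostly be known population polymorphisms. New mutations would be scattered across the genome and largely uncatalogued.

The money should wait until the calls have been mapped and compared with population databases. Scattered, novel calls would justify the plan, whereas a block of familiar variants would remove its premise.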